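A day after β-galactosidase is injected into a mouse's brain ventricles, its blue activity stain lies mainly around blood vessels. Hippocampal neurons stain only at about 48 hours, possibly because transport through tissue is slow. Anyone guided by cultured cells, which stain within hours, would collect early and declare the delivery unsuccessful.

Drug testing offers a companion case. Some cancer lines seem untouched by an inhibitor of the enzyme MTAP on day six, when a familiar line already responds, yet are strongly inhibited on day twelve. They may be compensating temporarily. Each time, the faster system sets the appointment, and the slower one is marked absent.

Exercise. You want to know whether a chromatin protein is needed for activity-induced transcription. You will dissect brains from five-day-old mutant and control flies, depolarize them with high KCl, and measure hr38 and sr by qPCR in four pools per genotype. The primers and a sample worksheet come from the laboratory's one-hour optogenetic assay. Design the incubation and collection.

Solution. The worksheet was drawn up for a different stimulus, and its timing will undersell any response that takes longer to build. Optogenetic firing stands where the cultured cells and the familiar cancer line stood. KCl turns out to be the slow case, although analogy alone could not tell you so, and the reason is unknown.

After 60 minutes in KCl, hr38 rises only about 2.5-fold and sr 1.5-fold, or roughly 1.3 and 0.6 qPCR cycles. With so little induction in the controls, a real defect in the mutant could vanish in the scatter, and you might dismiss a protein that matters.

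Collect KCl-treated brains at about 90 minutes, leaving the one-hour schedule to optogenetic and thermogenetic work. Prepare saline with 85–90 mM KCl, removing an equal amount of NaCl. Keep the brains in it throughout, and lyse immediately. For each genotype, include freshly dissected brains and brains held for 90 minutes in normal saline. Confirm that control induction clearly exceeds replicate scatter before comparing genotypes.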